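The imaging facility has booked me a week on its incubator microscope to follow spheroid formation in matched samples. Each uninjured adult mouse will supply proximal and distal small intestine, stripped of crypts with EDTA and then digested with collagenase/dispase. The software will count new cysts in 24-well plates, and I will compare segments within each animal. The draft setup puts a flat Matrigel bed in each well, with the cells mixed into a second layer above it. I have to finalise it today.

Cyst counts from these digests depend heavily on whether the cells attach to a surface before gel surrounds them. The draft's bed does not allow that, because the cells arrive already suspended in gel. I would lose many pairs to empty wells and might read the gaps as regional biology.

I will keep the bed, 150–200 µL set at 37°C, but deliver the washed cells in about 250 µL liquid EGF/Noggin/R-spondin medium. After an hour at 37°C in 5% CO2, I will ease off the fluid and loose material, overlay 100–150 µL Matrigel and let it set. Each well then gets 500 µL of that medium plus 10 µM Y-27632. The imaging schedule needs a pause at 48 hours for the change to basal medium, and every other day afterwards.

Both segments must get the same attachment time. Support for this comes from a single laboratory, so I will try both layouts on split digests beforehand. Afterwards, I will check that the cysts persist without mesenchyme or growth factors.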